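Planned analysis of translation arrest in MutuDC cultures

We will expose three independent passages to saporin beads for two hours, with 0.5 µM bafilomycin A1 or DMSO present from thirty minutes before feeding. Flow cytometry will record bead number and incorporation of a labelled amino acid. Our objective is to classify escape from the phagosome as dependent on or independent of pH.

The critical detail is that one inhibitor, at 0.5 µM, stands in for a neutral phagosome. In MutuDCs that treatment can leave modest acidification and ongoing saporin escape, even though ammonium chloride suppresses measured escape entirely. Since reports differ by laboratory, we will add ammonium chloride and verify pH in each passage.

Only single-bead events will be analysed. Parallel pHrodo samples will span the two hours, with ionophore-clamped references at neutrality and near pH 6.5. Overlapping references will prompt reoptimisation. Fluorescence above the neutral reference, beyond replicate variation, will indicate continuing acidification.

The starting ammonium chloride dose will be the lowest that levels the signal, provided cargo release and the reporter remain functional. Sensitivity will be assessed with 1 to 0 mg/mL saporin, balanced to 1 mg/mL protein with BSA, because partial inhibition is easily missed.

Whether ammonium chloride removes a mild acid trigger or interferes in another way is unresolved. Escape at confirmed neutrality will be classified as independent of acidification within assay sensitivity. Escape with a residual mild drop will be classified only as not requiring strong acidification, even if ammonium chloride blocks it.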